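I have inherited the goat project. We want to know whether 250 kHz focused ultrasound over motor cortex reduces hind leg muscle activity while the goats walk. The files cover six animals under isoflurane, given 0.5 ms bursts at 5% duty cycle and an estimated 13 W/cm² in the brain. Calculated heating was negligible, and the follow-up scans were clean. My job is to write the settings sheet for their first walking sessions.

I cannot simply copy 13 W/cm², because clean scans say nothing about what a conscious goat will tolerate. Awake sheep often shake their heads at such settings, possibly from scalp sensation, and commonly need about a third of the intensity. That is thin guidance for goats, so I will check each one. I will sonicate for ten seconds, watch for shaking or sudden movement, and lower and retest until the goat stays undisturbed. Then I will check that its final dose still reversibly reduces opposite-leg muscle activity, using intensity-matched off-target controls.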